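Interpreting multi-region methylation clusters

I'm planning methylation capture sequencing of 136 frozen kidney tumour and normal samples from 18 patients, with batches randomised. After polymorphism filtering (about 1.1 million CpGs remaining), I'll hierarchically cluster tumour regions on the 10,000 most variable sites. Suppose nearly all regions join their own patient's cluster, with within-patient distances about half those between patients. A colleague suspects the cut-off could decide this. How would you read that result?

Think about what a CpG in one of these tumours has been through. It inherited its methylation state from the founding clone, was copied with occasional changes as regions diverged, and then sat through excision, freezing and extraction. Minutes to hours of ischaemia can disturb RNA, but leave little opportunity to rewrite this covalent mark. You should still be measuring the tumour's history, and randomised batches keep processing from masquerading as patient identity.

Your colleague is right that the cut-off can matter. Ranking sites by overall variance favours those that differ between whole tumours, and can miss changes confined to one region. Your 10,000 sites are about 1% of the total, so adding quieter, noisier sites will probably move the distance ratio towards one. To reverse the result, however, those sites would have to make regions systematically resemble other patients' tumours more than their own. Noise and private regional changes mostly blur the grouping, and the selection never used patient labels. With a twofold gap and nearly every region clustering by patient, reversal is unlikely.

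I would read this as methylation differing more between patients' tumours than among regions of one tumour, consistent with shared clonal ancestry plus some individual background, alongside real but smaller regional variation. Repeat the analysis with 1,000, 50,000 and all adequately covered sites, expecting the grouping to hold while the ratio shifts. Report the twofold figure as specific to your selected sites, and check any stray regions for low tumour purity.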